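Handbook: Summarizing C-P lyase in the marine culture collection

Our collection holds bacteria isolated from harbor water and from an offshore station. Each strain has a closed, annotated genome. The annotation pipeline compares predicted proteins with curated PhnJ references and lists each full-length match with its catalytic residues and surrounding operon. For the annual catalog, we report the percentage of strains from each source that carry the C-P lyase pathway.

A lone marker becomes unreliable when it is counted from short metagenomic reads, because a few dozen amino acids from a different protein can resemble it. That work calls for separate abundance, taxonomy and trend comparisons across several required subunits. Our strains have closed genomes, so each match is a whole protein from a known organism, with its neighbors already on display. The ambiguity of fragments does not arise, and the ordinary phnJ tally is appropriate.

1. Take the pipeline's full-length matches that pass the curated cutoff. Here the catalytic residues are read from the strain's own protein, so they support the identification directly.
2. Score a strain as positive when its listing shows an intact phnJ in a phn operon. Count it once, since additional copies do not make additional carriers.
3. For each source, divide positive strains by all strains examined and multiply by 100. No length or depth correction is needed, because the units are genomes.
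4. Enter the result as genetic potential among cultured strains, since the collection is not a random sample of seawater and activity was not measured.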